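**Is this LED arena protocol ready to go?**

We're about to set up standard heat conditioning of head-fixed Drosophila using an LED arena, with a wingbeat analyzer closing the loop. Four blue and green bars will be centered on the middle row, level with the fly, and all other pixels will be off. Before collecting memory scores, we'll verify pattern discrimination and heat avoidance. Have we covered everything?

**Best answer**

Both checks measure something short of the outcome you want, and both accept the cue's place on the eye as given. Yet moving a cue across the retina can change how well it's remembered with little change in how well it's distinguished. Checks of seeing and escaping can therefore approve a display that is useless for memory.

Your unlit pixels make a black background, and your middle row puts the bars at eye level. In a conventional flight simulator, that combination can pass both checks and give essentially no color memory. The effect is unexplained, so I can't promise that it carries over to LEDs, but you could lose weeks blaming the wingbeat analyzer for flat scores.

Redraw the bars with centers 20° above the eye's equator. For bars 20° high, light the rows between 0.176R and 0.577R above the eye, where R is the arena radius. Level each head under a scaled eyepiece with the holder at its flight angle. Keep the background dark, since these angles don't transfer to white.

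Then add a check of memory itself. Test separate flies every 10° from −20° to +30°, scoring (safe time − punished time)/total time with the heat off. Start the main experiment once your chosen elevation gives memory again in a fresh group.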